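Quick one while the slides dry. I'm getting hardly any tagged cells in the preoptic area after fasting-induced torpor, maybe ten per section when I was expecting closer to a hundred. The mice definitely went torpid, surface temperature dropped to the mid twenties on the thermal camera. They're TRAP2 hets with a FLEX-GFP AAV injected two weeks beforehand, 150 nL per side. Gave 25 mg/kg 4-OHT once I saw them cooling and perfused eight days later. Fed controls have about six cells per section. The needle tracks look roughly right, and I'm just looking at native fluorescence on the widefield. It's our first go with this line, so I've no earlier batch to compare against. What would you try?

I'd stain spare sections for GFP first, using a far-red secondary. Native signal after eight days can be faint, so you may be missing tagged cells. If counts jump, stain routinely and wait three weeks before perfusing.

If they don't, suspect weak recombination. Use 50 mg/kg of fresh, fully dissolved 4-OHT, still at torpor entry, and check the thermal recording that the injection didn't end the bout.

Next comes viral coverage, which needle tracks can't confirm. Mix in a constitutive red AAV and allow three weeks before tagging.

To separate those two, run a few TRAP2;Ai14 mice at the higher dose alongside injected ones. Good labeling only in Ai14 implicates the virus. If both are sparse, stain for Fos about two hours into torpor to check your location and expected count.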